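Rabies tracing is meant to reveal which neurons send input to a few chosen cells. Only those cells should make the receptor that admits the tracer. Nearby cells, however, probably make a trace of it from a gene that is supposedly off. They take up tracer directly and are miscounted as inputs.

The general point is that a little activity can survive being switched off. If the system responds strongly to that little, its effects are assigned to some other route.

Exercise.

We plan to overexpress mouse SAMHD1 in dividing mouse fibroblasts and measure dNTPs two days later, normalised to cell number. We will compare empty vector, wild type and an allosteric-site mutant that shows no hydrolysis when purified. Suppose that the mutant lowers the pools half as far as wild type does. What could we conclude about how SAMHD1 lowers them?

Solution. The mutant is presumed silent without having been shown to be so in cells. It corresponds to the switched-off receptor gene, and overexpression could make a trace of activity count, as sensitive tracer uptake does. Concluding that half the depletion needs no hydrolysis would be like counting false inputs. Tracing background can be subtracted, but subtracting this mutant's effect could discard real hydrolysis.

Human SAMHD1 with the allosteric mutation D137A looks inactive when purified, yet can fall between empty vector and wild type when overexpressed. The reason is untested and laboratories disagree, so for the mouse protein this is a suspicion to check. Conclude only that the mutant lowers the pools. Then repeat with the mouse equivalent of the catalytic mutant D207N at matched expression. If residual hydrolysis is responsible, this mutant should match empty vector, and it should then become your null control.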